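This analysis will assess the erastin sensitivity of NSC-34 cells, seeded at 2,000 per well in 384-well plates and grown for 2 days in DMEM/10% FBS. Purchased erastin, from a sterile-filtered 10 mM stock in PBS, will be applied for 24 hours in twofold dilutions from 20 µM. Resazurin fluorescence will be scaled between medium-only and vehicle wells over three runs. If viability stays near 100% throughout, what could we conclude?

We could conclude nothing about resistance, because the cells would probably have received very little erastin. Erastin is poorly soluble in water and will not dissolve at anything near 10 mM in PBS. It would remain as solid particles, which the sterile filter would remove, leaving every dilution far below its nominal concentration. A degraded batch could also give a flat curve, but even fully active powder would fail with this preparation.

We will therefore prepare the stock in DMSO, confirm that it dissolves, and dilute it into medium with matched 0.2% DMSO throughout. Continued survival would indicate resistance over this range only if the same dilutions kill a sensitive line, such as HT-1080.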